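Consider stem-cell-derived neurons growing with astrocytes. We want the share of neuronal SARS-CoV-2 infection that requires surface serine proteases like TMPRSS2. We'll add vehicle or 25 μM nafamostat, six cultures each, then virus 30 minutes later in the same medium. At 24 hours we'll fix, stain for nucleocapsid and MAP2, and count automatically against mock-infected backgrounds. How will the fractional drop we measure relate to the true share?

Let's first ask whether enough nafamostat survives. It is an ester that hydrolyses in medium, and some may stick to plastic or protein. But it blocks TMPRSS2-dependent entry at roughly tens of nanomolar, so we have several hundredfold to spare. We would need to lose over 99% during the first hours, when most entry occurs. That is unlikely with fresh stock, especially as inhibition of the enzyme is covalent and we never wash the drug out.

What else does it touch? At 25 μM it can inhibit neuronal ion channels and astrocyte proteases, but those effects would have to alter viral replication or neuronal survival substantially, and we have little reason to expect that. MAP2 counts will reveal cell loss. Vehicle, coating, fixative and antibodies are shared between groups, and the drug is rinsed away before staining.

Blocked virus could also switch to endosomal cathepsins. That would hide use of surface proteases, but we asked what requires them, and rerouted infection doesn't.

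So the fractional drop in the background-corrected percentage of infected neurons should approximate the true share. Little or no drop would mean little requirement, and a clear drop would implicate nafamostat-sensitive proteases as a class, without singling out TMPRSS2.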